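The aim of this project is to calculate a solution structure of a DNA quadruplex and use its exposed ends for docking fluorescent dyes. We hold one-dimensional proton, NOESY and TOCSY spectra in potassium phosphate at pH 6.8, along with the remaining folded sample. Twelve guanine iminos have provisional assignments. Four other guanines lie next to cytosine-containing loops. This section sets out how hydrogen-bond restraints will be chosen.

Restraining only the twelve assigned guanines could turn an intact fourth quartet into floppy loops and give every dye the wrong docking surface. Near neutrality, a stacked C•C pair that gains and loses a proton can make the adjacent quartet's four iminos undetectable. Low temperature may fail to arrest this motion, so restraints will await the following work.

1. We will measure the existing sample at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, with no reannealing.
2. We will require a persistent aromatic fingerprint and constant conformer ratios before applying any count to pH 6.8.
3. At maximum imino intensity, expected below pH 6, we will divide the conformer's total Hoogsteen imino area by four times its mean resolved single-proton area to obtain the quartet number.
4. We will restrain only quartets confirmed by cyclic H1–H8 NOEs at that pH, resolving overlap with site-specific nitrogen-15 labels.

The proposed mechanism has limited support and may not apply here. If acid changes the topology, we will treat the two forms separately.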